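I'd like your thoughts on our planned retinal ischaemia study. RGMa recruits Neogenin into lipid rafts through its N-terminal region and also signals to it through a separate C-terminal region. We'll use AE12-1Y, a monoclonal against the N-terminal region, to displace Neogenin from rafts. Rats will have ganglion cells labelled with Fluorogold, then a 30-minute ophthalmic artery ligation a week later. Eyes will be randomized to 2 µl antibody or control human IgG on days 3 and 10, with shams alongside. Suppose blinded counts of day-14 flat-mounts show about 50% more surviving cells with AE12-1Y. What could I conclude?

Let's draw the chain: antibody binds N-terminal RGMa, Neogenin leaves rafts, and fewer ganglion cells die. Our experiment tests the link between the first and last steps, with control IgG covering the injections and general antibody effects.

We might ask whether the antibody also silences C-terminal signalling, and whether that is the real source of protection. A bulky IgG could obstruct a neighbouring region, but for this to explain our result it would have to block that separate site substantially, and the blockade would have to favour survival. The second requirement fits poorly. Neogenin behaves as a dependence receptor, promoting death when unoccupied, with RGMa binding restraining that death signal. The C-terminal signal is chiefly associated with inhibiting axon growth. Simply removing it would be expected to affect regrowth and, if anything, worsen survival. Any signalling lost because Neogenin has left rafts is part of our intended mechanism.

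Next we look at the counts. Microglia take up Fluorogold from dead ganglion cells, so we could mistake them for survivors. However, they are small and irregular, and can normally be excluded by shape. We would need a large, treatment-specific miscount to create a 50% gain, which is unlikely. Labelling before the injury also means that differences in later axonal transport will not decide which cells are labelled.

So we could conclude that AE12-1Y, started three days after ischaemia, increases ganglion cell survival at day 14 by about half relative to control IgG, with the shams showing how much of the loss it prevents. That supports N-terminal RGMa as a neuroprotective target and is consistent with raft displacement as the mechanism. We would need retinal raft fractionation and an independent way of displacing Neogenin to establish that step, and later functional measurements to claim lasting preservation of vision.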